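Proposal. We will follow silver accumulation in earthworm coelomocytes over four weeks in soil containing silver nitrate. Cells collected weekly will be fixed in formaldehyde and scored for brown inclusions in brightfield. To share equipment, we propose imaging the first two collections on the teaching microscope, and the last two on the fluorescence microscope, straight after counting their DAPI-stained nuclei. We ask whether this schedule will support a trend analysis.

Review. The early and late groups will receive different light before their colour is scored. Whenever a deposit is photosensitive, that difference can pass for a difference in quantity. Silver inclusions in fixed fly nephrocytes, for example, go from yellowish to permanently brown under UV. I do not know whether earthworm inclusions do so. If they do, nuclear counting will darken only the late collections, exaggerating accumulation or even creating an apparent rise at week three.

I recommend using one microscope and making the exposure a controlled step. About 10 seconds of mercury-lamp light through the DAPI filter works in fly cells. Test spare silver-exposed coelomocytes at cumulative times of 0, 5, 10, 20 and 40 seconds, with cells from clean soil to reveal any browning unrelated to silver. If silver-dependent darkening appears, give every field from every week the shortest exposure at which it levels off. Find the cells in brightfield, expose them, and photograph at fixed settings. Count nuclei on separate aliquots, so that the scored cells all receive the same dose.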